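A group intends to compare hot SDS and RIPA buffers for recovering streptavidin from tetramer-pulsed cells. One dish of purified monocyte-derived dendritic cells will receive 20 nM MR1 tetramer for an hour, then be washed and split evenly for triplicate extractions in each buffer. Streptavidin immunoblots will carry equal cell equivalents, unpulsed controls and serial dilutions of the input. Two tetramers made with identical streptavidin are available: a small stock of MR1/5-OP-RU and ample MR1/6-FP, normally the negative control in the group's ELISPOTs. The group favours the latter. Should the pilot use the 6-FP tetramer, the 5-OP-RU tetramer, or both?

The two tetramers share MR1 and streptavidin and differ in the small ligand held in the binding groove. That difference matters in an ELISPOT because MAIT cell receptors respond to 5-OP-RU and generally not to 6-FP. This pilot ends in a streptavidin blot, so I care about whether the ligand could change how much streptavidin is present or how readily it dissolves.

Purified dendritic cells have no MAIT receptor, and their uptake should be mostly through macropinocytosis and other routes indifferent to the ligand. Contaminating MAIT cells could bind 5-OP-RU tetramer preferentially, but purification makes that an unlikely source of appreciable signal. Being a negative control for T cell activation therefore gives 6-FP no reason to be negative for uptake. The ligands might confer somewhat different MR1 stability, but the antibody detects the same sturdy streptavidin in either case. And because one dish is pulsed and then split, any difference in loading would apply equally to both buffers.

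An hour at 20 nM may give a modest signal, though switching ligand is unlikely to improve it. The input dilutions will show the detection limit and usable range, while the unpulsed cells will reveal cross-reacting bands. Loading equal cell equivalents also avoids the distortion that would come from the buffers extracting different amounts of total protein.

The difference the blot could really register is heat. Streptavidin, especially with biotin bound, can remain assembled in SDS unless thoroughly heated. The hot SDS extract could therefore run as monomer while a mildly heated RIPA extract runs higher, making equal recovery look unequal. Ordinary sample preparation can deal with that, provided both extracts and the input standards are boiled thoroughly at the same final SDS concentration before loading.

With the gel samples prepared that way, I would run the pilot with the 6-FP tetramer alone. Using both would double the extractions and consume scarce 5-OP-RU stock with little prospect of changing the choice of buffer.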